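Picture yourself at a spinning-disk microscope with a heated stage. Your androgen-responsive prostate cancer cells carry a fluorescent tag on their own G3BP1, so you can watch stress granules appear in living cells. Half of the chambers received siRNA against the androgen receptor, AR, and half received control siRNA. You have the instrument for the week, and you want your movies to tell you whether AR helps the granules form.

What do you add to the chambers? If you said 500 µM arsenite, expect two movies that look alike. AR's contribution vanishes above about 100 µM, probably because severe stress overrides a helper.

Instead, give 10 µM enzalutamide for 24 hours. That lowers the assembly threshold, so roughly 20 µM arsenite now produces granules, although neither agent does alone. Find your own dose by filming control-siRNA cells for an hour at 0, 10, 20, 50 and 100 µM, with enzalutamide or vehicle. Take the lowest that gives clear granules with the drug while vehicle stays at background.

Now film knockdown beside control under that combination, keeping chambers with each agent alone. And please don't score only the last frame! Count granule-positive cells at 30, 60 and 75 minutes. Knockdown cells should trail at the first two times and be catching up by the third. We call that delayed assembly, and it does not make AR essential.

These numbers rest on narrow evidence, so follow your controls' pace and repeat with an independent siRNA.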